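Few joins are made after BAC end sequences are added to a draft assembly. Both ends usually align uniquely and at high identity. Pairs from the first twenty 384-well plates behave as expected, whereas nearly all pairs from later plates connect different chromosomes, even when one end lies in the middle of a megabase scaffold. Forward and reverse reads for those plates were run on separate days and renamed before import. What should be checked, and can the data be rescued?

Check the read names first. The later forward and reverse reads are almost certainly paired with the wrong clones, through a renaming error, swapped plates or a plate rotated 180 degrees. The data should be recoverable.

Align the ends independently. For each forward read on a large scaffold, find inward-facing reverse reads one insert away, typically 100 to 200 kb, and compare their plates and wells. Matching wells on different plates indicate a swap or numbering offset, A1 matching P24 indicates rotation, and shuffling within two-by-two blocks indicates mixed 96-well quadrants.

Confirm against the original trace files and run sheets, rename whole plates by that rule, and rescaffold. If no pattern emerges, resequence both ends of a few clones per plate, leaving unresolved plates unpaired.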